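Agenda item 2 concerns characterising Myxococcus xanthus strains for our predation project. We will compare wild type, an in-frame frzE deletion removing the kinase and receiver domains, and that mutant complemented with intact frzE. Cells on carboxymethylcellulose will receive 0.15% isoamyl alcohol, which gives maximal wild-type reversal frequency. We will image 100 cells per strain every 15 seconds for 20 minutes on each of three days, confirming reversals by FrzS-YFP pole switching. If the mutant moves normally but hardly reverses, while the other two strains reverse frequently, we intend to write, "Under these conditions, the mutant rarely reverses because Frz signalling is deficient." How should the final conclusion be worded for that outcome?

The mutant has been through construction and selection that the wild type has not, so it could carry a second mutation or have altered expression of a neighbouring gene. But the deletion is in frame, and the complemented strain inherits that same history. If supplying frzE restores frequent reversals, neither explanation accounts for the defect. Expression from the complementing copy might not be exactly native, though I would only need that to claim identical rates.

All three strains share the surface, stimulus, reporter and illumination. Isoamyl alcohol or imaging light could impair motility, and a stalled cell cannot reverse, yet in this outcome the mutant moves normally while the other two reverse under the same treatment. Nor could a general problem with FrzS-YFP explain a loss that follows the frzE genotype.

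Could the scoring hide reversals in the mutant alone? Very rapid back-and-forth movement might escape detection, but those cells would make little headway, which doesn't fit normal movement. Frames every 15 seconds resolve reversals a minute or more apart, and pole switching separates them from turns. Twenty minutes is short for estimating the mutant's long intervals, but 100 cells on each of three days is ample to show that events are rare.

That leaves the word "because". FrzE is the pathway's kinase, so removing its kinase and receiver domains disrupts signalling by construction, and rescue ties the behaviour to that loss. A maximal stimulus says little about unstimulated cells, and the deletion cannot separate the two domains' contributions, but the sentence makes neither claim.

I would keep the wording as proposed: "Under these conditions, the mutant rarely reverses because Frz signalling is deficient." Given normal movement and restored reversals on complementation, I am confident that this conclusion is justified.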